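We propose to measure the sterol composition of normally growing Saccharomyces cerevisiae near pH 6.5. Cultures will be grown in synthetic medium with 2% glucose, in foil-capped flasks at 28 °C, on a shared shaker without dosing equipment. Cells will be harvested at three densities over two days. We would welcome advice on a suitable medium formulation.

Without dosing, you will be tempted to hold the conditions with a large amount of one supposedly passive ingredient. At high concentration, however, minor interactions can alter the process under study. In plant microscopy, for instance, a high-salt buffer makes some antibodies stain faintly, probably by weakening their binding, and the tissue appears to lack their target.

Your equivalent would be strong buffer, and you could report the sterols of inhibited cells as normal. At pH 7, even about 35 mM citrate-phosphate produces a long lag. The cause is unknown, and I would suspect a similar problem at 6.5.

I recommend limiting the drift at its source. Ammonium acidifies the medium, while urea alone raises pH and can markedly slow growth. Together, at 2.5 g/L each of ammonium sulfate and urea, they preserve growth and need very little buffer. Use ammonium-free nitrogen base, add 14.2 mM Na₂HPO₄ and 2.9 mM citric acid, and filter-sterilize. Those buffer amounts are interpolated, so check the finished medium's pH and adjust it with either stock. Run a pilot beside ordinary unbuffered medium, following growth and pH, and reduce the buffer if the lag lengthens.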